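Matching mutant phenotypes is meant to place genes in one pathway. In flies, a supposed null of the receptor Draper barely disturbs neuronal pruning, which suggests a backup receptor. Yet it still makes protein, and a true null disrupts pruning consistently.

I also read about a plant hormone receptor rebuilt to answer a different chemical. At high doses it still responds to the hormone, probably through leftover affinity, so the two switches interfere. Both alterations remove less than advertised.

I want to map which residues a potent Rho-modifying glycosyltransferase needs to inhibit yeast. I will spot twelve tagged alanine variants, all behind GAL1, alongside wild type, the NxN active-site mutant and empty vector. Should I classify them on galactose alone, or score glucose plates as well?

I am relying on disabled things being silent, when abundance or a sensitive response can make a remnant count. My repressed promoter resembles the fly allele, and my induced variants resemble the flooded receptor. Important residues could look dispensable.

I'll score both. With such enzymes, wild type can inhibit on glucose, probably through leak, while galactose can stop even NxN. Equal inhibition there wouldn't show that catalysis is irrelevant. I'll spot fivefold dilutions from an OD600 of 1.0 and classify variants on whichever plate lets NxN grow while wild type suffers, which may well be glucose.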